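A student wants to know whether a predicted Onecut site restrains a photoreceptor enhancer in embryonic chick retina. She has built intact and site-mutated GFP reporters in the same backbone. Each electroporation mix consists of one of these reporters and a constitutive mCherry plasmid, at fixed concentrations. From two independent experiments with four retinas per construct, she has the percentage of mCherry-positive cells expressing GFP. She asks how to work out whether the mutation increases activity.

Neither mix contains an effector, so only the reporter sequence differs. Write each percentage, approximately, as enhancer activity A times a tissue-wide factor B. The measured ratio is then (A₂/A₁) × (B₂/B₁). When one group receives a dominant-negative repressor fusion, B can rise severalfold, and an unrelated cell type's enhancer is needed under both effectors to estimate that rise. Here B is shared and cancels, leaving A₂/A₁. She should compare mutant with intact directly, test the log percentages with experiment as a block, and report the fold change with its confidence interval.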